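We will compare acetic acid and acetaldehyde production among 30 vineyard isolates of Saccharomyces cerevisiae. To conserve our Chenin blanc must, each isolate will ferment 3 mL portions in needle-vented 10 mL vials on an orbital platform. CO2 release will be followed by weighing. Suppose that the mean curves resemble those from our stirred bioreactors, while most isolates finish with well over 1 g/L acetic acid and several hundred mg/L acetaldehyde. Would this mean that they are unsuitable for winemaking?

That result would not justify discarding the isolates. In these vials, shaking combined with a 3 mL fill of white must gives both compounds at far above wine levels, while mean CO2 curves still resemble those of agitated bioreactors. Matching curves therefore cannot validate the chemistry. Replicates also agree worst in this format, better at 5 mL shaken and best at 5 mL static. Because findings vary among laboratories, we will confirm the format before ranking any isolate.

1. Two isolates will each be run at 5 mL static, 5 mL shaken and 3 mL shaken, with six replicates per condition. All vials will be vented through 26G needles and held at 24 °C, with shaking at 175 rpm where it applies.

2. For each isolate and condition, we will calculate the mean, standard deviation (SD) and coefficient of variation (CV = 100 × SD/mean) of lag time, maximum CO2 release rate, acetic acid and acetaldehyde.

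3. Concentrations will be compared with those of ordinary wine, roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. Any format far above these ranges will be rejected, whatever its curves look like. This criterion takes priority.

4. Clearly lower SDs and CVs in static vials will confirm their advantage. A difference in CV alone may reflect shifted means and will not count as confirmation. If shaken vials are at least as tight, repeatability will give us no reason to stop shaking.

5. Static and shaken results will be analysed separately. We expect static vials to finish later, and shaking at 5 mL usually lowers acetic acid.

All 30 isolates will be screened at 5 mL static if the check supports it. If shaken 5 mL proves equally repeatable and gives wine-like concentrations, we will keep the platform and judge the isolates at that fill.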